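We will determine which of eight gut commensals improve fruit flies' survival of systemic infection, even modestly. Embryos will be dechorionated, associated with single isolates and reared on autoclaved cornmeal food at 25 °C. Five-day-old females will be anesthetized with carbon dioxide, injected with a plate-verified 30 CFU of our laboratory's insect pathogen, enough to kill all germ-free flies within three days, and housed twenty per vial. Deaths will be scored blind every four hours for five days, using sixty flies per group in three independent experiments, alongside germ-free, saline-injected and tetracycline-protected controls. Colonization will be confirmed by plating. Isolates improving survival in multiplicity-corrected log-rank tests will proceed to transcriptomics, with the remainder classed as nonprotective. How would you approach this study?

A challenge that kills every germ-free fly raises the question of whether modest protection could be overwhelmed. Scoring time to death helps, but only if protection produces a measurable delay. Would it here? Thirty CFU sounds small, yet no germ-free fly contains it. If the pathogen outruns the defenses and doubles every hour or two, a commensal that helps clear half the inoculum buys only one doubling, less than your four-hour scoring interval. Near a dose that flies sometimes survive, the same help could decide whether they live. Tetracycline shows only that strong rescue is visible, and replication would reproduce the same masking. Modest protectors therefore risk being discarded.

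I would first titrate downward in germ-free flies, trying 30, 10 and 3 CFU, to find a dose at which some survive. At a mean of 10, virtually every fly still receives bacteria, whereas at 3 about 5 percent receive none, so survival there must clearly exceed that. I would then test all eight isolates at both the lower, plate-verified dose and 30 CFU, advancing those that help at either and reporting no detectable protection only for those that fail at both.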